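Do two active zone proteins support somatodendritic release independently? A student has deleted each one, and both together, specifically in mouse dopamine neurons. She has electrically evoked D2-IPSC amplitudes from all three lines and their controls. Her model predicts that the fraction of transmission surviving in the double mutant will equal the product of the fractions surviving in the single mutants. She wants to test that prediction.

Begin with what the electrode excites. Dopamine neurons contribute a current D, and norepinephrine axons contribute N through the same receptors. Assuming approximate summation, controls give D + N. A deletion leaves a fraction f of D but all of N, so the measured ratio is

R = (fD + N)/(D + N) = f + (1 − f)N/(D + N).

The excess grows as f shrinks. Even a modest N makes up half the response once fD falls to N. This floor can lift the double mutant above the predicted product, falsely suggesting an interaction.

N must therefore leave both numerator and denominator. In every genotype, record a baseline, then inhibit norepinephrine axons with the α2 agonist UK14,304 at 1 µM for about eight minutes. Average three settled peaks, U. Verify recovery during a similar exposure to 1 µM idazoxan, since rundown would also lower U. Now U ≈ fD, giving

f ≈ mean U(mutant) / mean U(control).

Test f(double) − f₁f₂ against zero by bootstrapping mice. Similar absolute drug losses across lines support a common N. Interpret departures cautiously, because some N may remain and current need not be linear in release.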